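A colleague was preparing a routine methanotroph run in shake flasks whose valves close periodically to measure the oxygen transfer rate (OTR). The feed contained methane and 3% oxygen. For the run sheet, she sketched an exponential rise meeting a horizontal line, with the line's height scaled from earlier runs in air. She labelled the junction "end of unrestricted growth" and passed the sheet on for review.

Replace the junction with a shoulder that rounds into the plateau over several hours. Transfer equals the transfer coefficient times the gap between saturation and dissolved oxygen, and saturation follows headspace oxygen. With a 3% feed, that oxygen falls appreciably during closures and as respiration increases, so the driving force is not constant. This probably contributes to rounding, although the link is unproven. Look for those falls in the raw oxygen trace. Move the label to where ln(OTR) stops being linear in time, because the plateau can arrive hours later.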